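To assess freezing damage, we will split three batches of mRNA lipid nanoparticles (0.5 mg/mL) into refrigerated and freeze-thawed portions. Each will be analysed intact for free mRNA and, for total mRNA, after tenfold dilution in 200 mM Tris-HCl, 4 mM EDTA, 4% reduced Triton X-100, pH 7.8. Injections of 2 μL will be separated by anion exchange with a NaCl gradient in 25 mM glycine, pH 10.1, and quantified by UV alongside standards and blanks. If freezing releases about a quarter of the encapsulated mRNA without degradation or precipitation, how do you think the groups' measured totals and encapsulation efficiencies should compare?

Consider what an mRNA molecule experiences in each injection. If freezing has released it, it waits in the vial as a soluble polyanion, binds the column and elutes with salt. If it is still enclosed, it travels in a particle whose ionizable lipid is essentially neutral at pH 10.1, and passes through largely unretained. Could that alkalinity release or hydrolyse it? The particle passes through quickly, and minutes on an unheated column should cause little cleavage. Leakage would have to be substantial to obscure your effect, and would show as high free mRNA in the refrigerated portions.

In the total assay, the molecule meets about 3.6% detergent, and incomplete release could make totals depend on freezing history. However, reduced Triton keeps the same detergent architecture, with a hydrogenated ring that lowers UV absorbance. At roughly 36 mg/mL against perhaps 1 mg/mL of lipid, it is unlikely to leave appreciable mRNA enclosed.

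Both groups should therefore give the same total, about 0.5 mg/mL after correcting for the tenfold dilution. Encapsulation efficiency, calculated as one minus free over total, should fall to about three quarters of the refrigerated value. For example, 95% would become about 71%, with free mRNA rising from 0.025 to about 0.14 mg/mL.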